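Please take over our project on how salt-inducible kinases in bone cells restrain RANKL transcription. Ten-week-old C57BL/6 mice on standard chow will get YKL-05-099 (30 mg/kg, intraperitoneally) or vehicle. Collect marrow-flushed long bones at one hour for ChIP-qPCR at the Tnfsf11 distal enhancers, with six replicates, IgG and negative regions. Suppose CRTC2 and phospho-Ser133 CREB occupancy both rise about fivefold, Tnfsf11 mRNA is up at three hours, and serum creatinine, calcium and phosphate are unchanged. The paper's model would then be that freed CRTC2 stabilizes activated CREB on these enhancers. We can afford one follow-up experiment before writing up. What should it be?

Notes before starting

The CRTC2 result is what I'd expect, since inhibiting SIKs lets it lose its phosphates and enter the nucleus. The phospho-CREB result needs more explaining. SIKs sit downstream of PKA, so blocking them shouldn't itself phosphorylate Ser133. CRTC2 could hold already phosphorylated CREB on DNA through the bZIP domain, as the model says. But I'd get the same ChIP signal if CREB occupancy stayed constant and more of it became phosphorylated.

An hour is plenty of time for a mouse to react to a systemic kinase inhibitor. A pulse of PTH or catecholamines would activate PKA in bone, phosphorylate CREB, release CRTC2 and induce Tnfsf11, reproducing every observation. Normal creatinine argues against kidney failure, but normal calcium and phosphate don't exclude a hormone pulse, because hormones move precisely to keep those values steady. Vehicle covers injection stress only. This alternative survives, and measuring PTH alone would test just one route while leaving stabilization unexamined.

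Could the cell mixture in flushed bone have changed? Not fivefold within an hour. Could the enhancers simply have become stickier in ChIP? IgG and negative regions make that unlikely enough that I won't spend our only experiment there. Off-target kinase inhibition remains possible, but a second inhibitor in mice would carry the same ambiguity about circulating signals.

I need to remove the animal's hormonal response and ask whether CRTC2 changes the amount of bound CREB. I'll treat cultured osteocytic cells, with and without CRTC2 depletion, with drug or vehicle for one hour, then ChIP total CREB, phospho-CREB and CRTC2. I'll blot the same samples for depletion and CREB phosphorylation, and include PTH to show the enhancers respond in these cells.

A CRTC2-dependent gain in total CREB occupancy without increased cellular phosphorylation would support stabilization. Anything less and that claim stays out, even though CRTC3 might be compensating. I'm unsure the model will hold, but fairly sure this is its most informative test.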